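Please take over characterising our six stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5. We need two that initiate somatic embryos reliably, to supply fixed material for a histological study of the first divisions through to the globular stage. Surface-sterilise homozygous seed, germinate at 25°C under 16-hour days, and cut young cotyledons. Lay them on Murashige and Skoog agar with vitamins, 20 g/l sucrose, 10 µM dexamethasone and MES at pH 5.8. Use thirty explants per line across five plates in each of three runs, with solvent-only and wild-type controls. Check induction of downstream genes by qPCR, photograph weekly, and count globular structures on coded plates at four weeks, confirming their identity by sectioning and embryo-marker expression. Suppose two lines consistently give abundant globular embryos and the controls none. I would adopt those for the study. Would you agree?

What we ultimately need is a fixed embryo somewhere between its first division and the globular stage, so we can judge the screen by whether it delivers that material.

We begin with homozygous seed, which removes segregation as a source of uneven response. Dexamethasone should reach cut cotyledons readily from the agar, and downstream gene expression tells us whether induction worked. Silencing could weaken a line, but that should show up as poor or erratic performance across the three runs. Wounding or the steroid itself might provoke growth, yet the solvent-only and wild-type controls produce no embryos, which also argues against troublesome leaky expression.

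Next we ask what the responding cells become. PLT1 and WOX5 both promote root stem cell identity, so a round bump could be a root primordium or a callus nodule. Photographs alone would leave that unresolved. Here, however, sections reveal tissue organisation and embryo markers provide a separate test of identity, so the count rests on more than shape.

The strongest remaining worry is continuous induction. Keeping these regulators active could prevent globular embryos from forming proper shoots and cotyledons, leaving them arrested or turning them into callus. That would matter if we wanted plants, and we would then test dexamethasone withdrawal. Our specimens go into fixative by the globular stage, however, so later failure costs us nothing, and selecting for regeneration could discard a perfectly useful line.

Finally, might counting at four weeks miss the earliest events? It will not show us the first divisions, but confirmed globular embryos must have arisen through earlier stages. The weekly photographs help bracket when to harvest for the histological study, and abundant initiation improves our chances of catching those stages in sections.

I would agree to adopt the two lines and go ahead as planned. With identity confirmed and initiation consistent, I am fairly confident that the risk of choosing unsuitable material for this study of early induced embryos is low.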